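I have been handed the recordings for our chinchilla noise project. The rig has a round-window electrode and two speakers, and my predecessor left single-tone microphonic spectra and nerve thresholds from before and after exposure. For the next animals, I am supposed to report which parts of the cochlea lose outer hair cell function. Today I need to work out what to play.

This voltage arises as currents from many hair cells add at my electrode. Those at a tone's peak mostly cancel, while the more basal ones add in phase, so the old spectra say little about location.

I can saturate one region with a second tone and take the complex difference at the probe frequency, probe alone minus both together. My instinct is to keep the tones close, but that picks out the cancelling cells, leaving something about 18 dB down at 4 kHz. At a ratio of 2.1, I should be only about 8 dB down. Matching single-tone quality then costs about 13 times the averages per condition instead of 125.

I must remember that this measures the higher tone's place. I will sweep that tone across the target region at 55 dB SPL, with the probe following at 30, and label my axis with the higher frequency.

The evidence for these figures is thin, so I will first check that baselines clear noise by 6 dB, then compare losses with nerve threshold shifts.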